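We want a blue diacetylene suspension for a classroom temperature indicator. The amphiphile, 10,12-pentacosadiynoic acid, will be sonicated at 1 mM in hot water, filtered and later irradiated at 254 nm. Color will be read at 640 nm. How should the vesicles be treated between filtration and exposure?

The customary overnight chill pushes assembly hard, and forcing a step sometimes lowers its output. Too many donor bacteria, for instance, can kill the recipients they are meant to edit. Among diacetylenes, a glutamate-bearing peptide polymerizes better as a liquid at pH 7 than after acid suppresses its charge, probably because its packing changes unfavorably.

Such a loss requires the treatment to move monomers away from their reactive arrangement. Our monomer is a simple fatty acid whose vesicles are well known to polymerize when their chains are solid and ordered, which is the state that cooling produces. Follow the standard method: hold the suspension overnight at 4 °C in the dark, then irradiate for a few minutes until it is deep blue.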